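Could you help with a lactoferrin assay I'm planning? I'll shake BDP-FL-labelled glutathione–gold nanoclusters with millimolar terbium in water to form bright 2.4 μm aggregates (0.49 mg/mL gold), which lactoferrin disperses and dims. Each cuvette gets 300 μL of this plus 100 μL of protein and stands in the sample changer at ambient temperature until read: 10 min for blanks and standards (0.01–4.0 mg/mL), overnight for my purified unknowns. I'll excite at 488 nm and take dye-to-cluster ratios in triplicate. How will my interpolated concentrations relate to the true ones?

The step I'd look at hardest is the wait in the sample changer, because your probe is a suspension. Terbium brightens the clusters, but it also makes them into particles heavy enough to sink. For a 2.4 μm aggregate that is 0.2 to 1 g/mL denser than water, Stokes' law gives roughly 2 to 11 mm per hour. In ten minutes that is at most a couple of millimetres, but overnight it is centimetres, enough to clear the light path in a 400 μL sample.

You might expect the reference dye to compensate, and it would if every form of the probe sank equally. However, the aggregates that sink are the ones with bright cluster emission and a low dye-to-cluster ratio. The clusters that lactoferrin has dispersed stay suspended, with their dye intact and their own emission dim. Your standards will therefore report the whole mixture, while your unknowns will report mostly the dispersed fraction, which looks like a sample containing a great deal of lactoferrin. Any continued dispersal overnight would push the same way.

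The long wait also gives light time to bleach the dye, which would lower the ratio. BDP-FL is fairly photostable, though, and a closed changer is dark between readings, so I wouldn't expect this to offset the loss of most of the bright aggregates.

Your interpolated concentrations will most likely be too high, potentially by a lot, with unknowns bunched towards or beyond the top of the curve. Low-concentration samples will be proportionally worst, and may give weak, erratic signals. Stagger the additions so that every blank, standard and unknown is read at ten minutes, with the same gentle mixing just before reading. If an overnight run is unavoidable, hold the standards equally long and resuspend everything before measurement, checking that the curve survives that treatment.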